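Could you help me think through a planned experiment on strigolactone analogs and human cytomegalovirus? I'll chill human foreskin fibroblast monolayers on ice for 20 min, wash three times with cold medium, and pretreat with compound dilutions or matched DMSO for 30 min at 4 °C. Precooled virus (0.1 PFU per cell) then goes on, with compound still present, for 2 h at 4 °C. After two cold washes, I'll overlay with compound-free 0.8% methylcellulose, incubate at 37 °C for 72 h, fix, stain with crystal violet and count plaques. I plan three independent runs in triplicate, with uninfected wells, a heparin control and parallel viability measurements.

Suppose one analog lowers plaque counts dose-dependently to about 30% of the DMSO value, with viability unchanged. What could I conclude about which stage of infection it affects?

The timing of exposure defines what this assay can show. At 4 °C, cytomegalovirus binds cells, but fusion and endocytosis are largely arrested. Entry in the cold could blur the interpretation, yet most plaque-forming virus would have to enter then for an entry block to remove 70% of plaques. With prechilled cells and virus, that is implausible.

Compound could also persist through the washes and act after warming. These analogs are moderately lipophilic, so some retention is possible, but two washes and dilution into compound-free overlay should leave far less than the applied dose. This is a secondary explanation, testable by treating and washing cells before adding virus.

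Finally, virions share the medium with compound for two hours, so direct inactivation would also lower counts. Heparin cannot distinguish that from blocked binding.

The likeliest conclusion is that the analog acts at the attachment stage, before penetration, reducing productive binding by about 70% without evident toxicity. Whether it targets the cell surface or the particle remains open. Preincubating virus with compound and diluting it below the active range would test inactivation, while qPCR of cell-bound genomes after the cold washes would confirm reduced binding. Effects on later stages remain untested.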